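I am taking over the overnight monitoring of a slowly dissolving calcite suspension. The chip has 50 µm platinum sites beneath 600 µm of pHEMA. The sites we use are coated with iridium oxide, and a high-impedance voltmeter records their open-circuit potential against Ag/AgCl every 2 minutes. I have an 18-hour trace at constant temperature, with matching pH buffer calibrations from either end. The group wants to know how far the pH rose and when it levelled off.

The thick gel and short interval made me pause, because platinum oxygen electrodes under pHEMA can develop a growing current when they are driven through hundreds of reduction pulses. For those, I would limit the number of readings. Here, however, the voltmeter only observes an open-circuit potential. It applies no pulse and draws negligible current, so recording more often does nothing extra to the electrode or polymer.

I will therefore keep every point and leave the logging interval alone. For each site, I will fit the buffer data to E = a + b × pH and convert the trace with pH = (E − a) / b. The matching calibrations give me no reason to apply a drift correction.

The total rise is the final plateau mean minus the initial equilibrated value. I will define levelling off as the first time after which pH remains within 0.05 units of that plateau. My report will mention that diffusion through the gel delays the response, so the suspension itself may have settled somewhat earlier.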